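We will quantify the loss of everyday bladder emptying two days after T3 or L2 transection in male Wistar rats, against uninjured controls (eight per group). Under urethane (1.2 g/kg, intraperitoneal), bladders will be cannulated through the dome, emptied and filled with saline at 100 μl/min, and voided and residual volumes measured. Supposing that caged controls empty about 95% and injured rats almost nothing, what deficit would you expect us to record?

My starting figure is 95% minus almost nothing, but that describes awake rats, and I need to ask what each group does on the table.

Two days after either transection, the bladder should be essentially areflexic. It will fill until it leaks, leaving a large residual, and anaesthesia can hardly make that worse. Overflow drops could be miscounted as voiding, so I would check them against the pressure trace.

The controls worry me more. Urethane preserves the micturition reflex, but at 1.2 g/kg it impairs contraction and the urethral sphincter activity that male rats need for efficient emptying. Acute dome cannulation and rapid filling may add to this. Intact rats in such preparations commonly retain a large part of their bladder contents, so the anaesthetic lowers the control value while the injured value is already at the floor.

I would expect controls to empty very roughly 30 to 60%, and both injured groups close to zero. The recorded deficit would then be around 30 to 60 percentage points, substantially understating the everyday loss of about 95, although the relative reduction could still look nearly complete. To quantify everyday emptying, I would measure awake voids in metabolic cages with residual volumes, or use awake cystometry through previously implanted catheters.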